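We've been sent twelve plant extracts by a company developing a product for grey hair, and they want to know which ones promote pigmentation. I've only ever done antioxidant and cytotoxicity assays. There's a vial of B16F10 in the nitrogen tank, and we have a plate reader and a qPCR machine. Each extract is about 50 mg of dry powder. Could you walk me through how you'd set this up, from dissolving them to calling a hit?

I'd screen for melanin in B16F10 alongside viability, then use qPCR only on the hits. Dissolve about 10 mg of each extract in DMSO at 50 mg/mL, sonicate, spin out any debris and freeze aliquots at −20 °C. Aqueous extracts often dissolve better in water, followed by sterile filtration.

Grow the cells in DMEM with 10% FBS, whose high tyrosine content favours pigmentation. Give them two passages after thawing, freeze spares and check that 100 nM αMSH darkens them. Also titrate αMSH from 0.02 to 20 nM to find a priming dose, the highest that leaves melanin at baseline (perhaps 0.2 nM). Run your usual cytotoxicity assay at 3 to 100 µg/mL for 72 hours, then choose three doses that leave viability above 80%.

Seed 25,000 cells per well in 24-well plates and treat in triplicate the next day, using phenol red-free medium and 0.2% DMSO throughout. Test each dose with and without priming, because keratinocytes supply αMSH in skin and an extract that only amplifies it can look inactive alone. Put vehicle, priming-only and 100 nM αMSH controls on every plate. After 72 hours, read the medium at 405 nm, since B16 cells release a lot of melanin. Wash the cells, dissolve them in 150 µL of 1 M NaOH with 10% DMSO at 80 °C for an hour in capped tubes, and read at 405 nm against synthetic melanin standards. Normalise to protein from parallel wells. Include cell-free blanks for every dose, because plant polyphenols can brown in medium and mimic melanin.

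I'd call a hit at 1.3 to 1.5 times its control (vehicle or priming alone) or more, with a dose response, in three independent experiments. Total melanin should rise too, as slowed growth alone can inflate the normalised value. Report any that need priming as potentiators, though how common these are is unknown. Confirm under the same conditions with L-DOPA oxidation in lysates and qPCR for Mitf at about 4 hours and Tyr and Tyrp1 at 24 to 48 hours, adding 72 hours for primed hits.

Before rejecting the negatives, try them in co-culture with keratinocytes, since B16 alone misses extracts that act through neighbouring cells. Greying also involves loss of melanocyte stem cells, so tell the company that the best hits need testing in human melanocytes and ideally cultured hair follicles before any grey hair claim.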